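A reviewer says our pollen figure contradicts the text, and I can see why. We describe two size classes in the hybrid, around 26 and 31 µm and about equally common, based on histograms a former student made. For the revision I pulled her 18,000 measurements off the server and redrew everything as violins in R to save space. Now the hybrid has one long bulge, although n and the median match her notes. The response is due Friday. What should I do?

Plot the hybrid as a histogram today, using her bin width if you have it, or 0.5 µm otherwise. With n and the median matching, you very likely have the right data, and my best bet is that the violin is hiding the dip, especially if you used vioplot. Its default smoothing can merge two overlapping size classes even with 18,000 grains, so the bulge alone is no reason to change your text.

If the two peaks return, check which function drew the violin, and look for a large bw, adjust or h in your code, or outliers stretching the axis. Try ggplot2's geom_violin(bw = 0.4, adjust = 1). For the paper, though, I'd use slim stacked histograms on a shared axis, which take little more room and show your claim directly.

Before replying, confirm that the peaks survive halving and doubling the bin width, keeping bins no finer than the measurement resolution, since rounding can create false peaks. Run diptest::dip.test(x) on the hybrid's sizes too. A small p-value is evidence against a single peak, though heavy rounding can also fool the test and it can miss a shallow dip. Then split the data by plant and slide. Two classes within each plant support your text, whereas separate plants or preparations at 26 and 31 µm mean something different, especially as mounting medium and hydration change pollen size. Report the dip test along with the means, SDs and proportions from a two-component fit, for example with mclust.

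If that all holds, you could write: "We thank the reviewer for noting this discrepancy. Smoothing in the violin plot obscured the two size classes. We now show the same measurements as histograms and report Hartigan's dip test (D = [value], p = [value]) and the mean and proportion of each class."

If the histogram also has one hump, ask her now whether she plotted a subset or used particular bins. Unless you can reproduce the two classes by Friday, describe a broad size distribution, adjust any conclusions that depend on them, and tell the reviewer you've corrected the text.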